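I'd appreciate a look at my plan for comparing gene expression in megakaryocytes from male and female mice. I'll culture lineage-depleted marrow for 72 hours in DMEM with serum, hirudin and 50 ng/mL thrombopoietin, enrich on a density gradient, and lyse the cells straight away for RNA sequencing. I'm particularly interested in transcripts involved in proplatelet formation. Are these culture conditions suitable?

Your cells go directly from the gradient into lysis buffer, so your medium is suitable as it stands.

Serum becomes a question when mature, enriched mouse megakaryocytes are cultured for another day to form proplatelets. In some cultures, more of them do so if that day is spent without serum. That result varies by laboratory, so anyone running such an assay should first compare cell counts and viability in both media. Your cells never enter that period, and an interest in proplatelet genes doesn't change this. Even people who withdraw serum for the assay use it during maturation, just as you will.

Grow the male and female cultures side by side with one serum lot, and treat each mouse as a biological replicate. Balance the sexes across processing batches, keep gradient handling times consistent, and check a small aliquot for comparable purity. Then wash the cells, lyse them promptly, and check RNA integrity. Go ahead with the serum-containing medium you have planned.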